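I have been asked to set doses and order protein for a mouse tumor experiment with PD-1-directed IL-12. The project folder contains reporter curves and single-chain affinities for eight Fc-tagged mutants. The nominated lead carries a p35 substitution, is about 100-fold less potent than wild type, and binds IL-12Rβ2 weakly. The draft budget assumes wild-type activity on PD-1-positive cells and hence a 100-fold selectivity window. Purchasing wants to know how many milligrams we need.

The lead's p40 is intact, and nothing in the folder shows whether it still binds cells. It may well be captured normally through IL-12Rβ1. An antibody can substitute for lost capture, but it probably does little for a captured cytokine that recruits IL-12Rβ2 poorly. Our window could be close to one, with off-target cells consuming drug as well. I can't size an order until I settle this.

1. I'll measure flow binding of all eight mutants and wild type, without the targeting antibody, on cells with both mouse receptor chains. I'll use Fc detection over roughly 10 pM to 1 µM, ensure wild type saturates, subtract receptor-negative staining, and confirm with activated mouse T cells.
2. I'll choose the lead again on that basis. It must bind cells far less than wild type and retain signaling at high concentrations. If none qualifies, I'll request p40 interface mutants. This decision matters more than any dose arithmetic.
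3. Small batches of targeted and irrelevant-antibody fusions will go onto reporters with and without PD-1, at dilutions bracketing wild-type and untargeted mutant potency. Control EC50 divided by targeted EC50 replaces the budget's assumed 100.
4. I'll require that advantage to be absent without PD-1 and to fade with increasing free blocking antibody.
5. I'll treat an equal mixture of dye-marked PD-1-positive and unmarked knockout activated T cells for 30 minutes. Extra phospho-STAT4 over the control fusion should be confined to the marked cells.
6. Using calibration beads and saturating antibodies, I'll compare the ratio of PD-1 to receptor on reporters and tumor-infiltrating T cells, since overexpression could distort the window.

The failure I'm worried about has only thin, reporter-based support, so I'll carry the original lead through step 3 too. The measured potencies will then guide a dose-finding pilot, and the pilot will determine the bulk order.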